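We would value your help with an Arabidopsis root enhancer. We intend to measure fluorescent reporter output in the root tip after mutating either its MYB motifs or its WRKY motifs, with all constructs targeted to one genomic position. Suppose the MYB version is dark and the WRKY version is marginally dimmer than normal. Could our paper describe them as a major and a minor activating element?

Not yet. Fly embryo reporters of the even-skipped stripe 2+7 enhancer lose stripe 2 without predicted Caudal sites and dim slightly without Hunchback sites, but regain it without both, because the Caudal-site sequences block Hunchback repression. That isn't established for your plant enhancer, so test it. Mutate the MYB motifs together with sites for a root-tip factor that represses elsewhere, perhaps a WRKY. Compare wild type, both singles and the double at your chosen position. Rescue, with no increase from the second mutation alone, indicates blocked repression. Meanwhile, call the MYB motifs "required."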